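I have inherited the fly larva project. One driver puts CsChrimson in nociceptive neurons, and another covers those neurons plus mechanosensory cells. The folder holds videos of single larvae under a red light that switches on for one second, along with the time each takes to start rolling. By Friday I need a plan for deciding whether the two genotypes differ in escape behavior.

The natural first move is to repeat the flashes at several brightnesses. But every flash starts abruptly, pushing neurons to fire together, so the whole series could miss a difference that appears during gradual recruitment.

I will keep the flashes and add a linear ramp, I(t) = Imax × t/T. I can start with T = 15 s and adjust Imax until the quicker genotype rolls at about 1–2 s. Both genotypes then get that ramp, stopped at rolling. These settings are borrowed from sparse mouse evidence, and larvae may not separate at all.

I need repeats from identified individuals, because inconsistency within a larva could be the phenotype. I will aim for seven ramps each, counterbalanced with flashes, with two-minute rests and a check for drift. Each larva contributes a median latency and an SD/mean to the genotype comparison. Failures to roll remain in the cumulative plots as censored trials, and I will report their count.

Opsin-negative larvae will reveal responses to light or heat alone, though they cannot rule out opsin desensitization.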